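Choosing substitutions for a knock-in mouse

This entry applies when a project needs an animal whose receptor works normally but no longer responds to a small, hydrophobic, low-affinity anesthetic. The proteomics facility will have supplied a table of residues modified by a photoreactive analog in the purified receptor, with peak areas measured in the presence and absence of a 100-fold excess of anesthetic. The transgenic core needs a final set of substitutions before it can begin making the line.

A mouse designed only around competed residues may still respond through an overlooked pocket. Real sites can stay labeled when the analog binds more tightly than the anesthetic or shares the cavity with it.

1. Carry forward every confident adduct, and flag gaps in coverage as untested. Sites removed now are seldom reconsidered.
2. Express labeling as labeled area/(labeled area + unlabeled area), so that runs can be compared.
3. Vary the analog across its active range, such as 3, 10, 30 and 100 μM. Early saturation favors a pocket, while linear growth suggests weak or nonspecific binding. Judge shape, because residue chemistry influences yield.
4. Replicate competition at low analog concentration, going to the lowest measurable level for resistant sites. Less analog is easier to displace: the fraction of label left is (1 + P/Kp)/(1 + P/Kp + L/KL), for free analog P, free anesthetic L and their respective dissociation constants. Some real sites may still resist.
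5. Among sites labeled at low concentration, rank protected ones first and reproducible unprotected ones second. Advance the latter when structural, simulation or functional evidence agrees, since some will be nonspecific or bind only the analog. Rank nonsaturating and high-dose-only sites last. Demote sites in domains dispensable for the response, because binding there need not do anything.
6. Model both ligands in the state the anesthetic stabilizes. The adduct may be 5–11 Å from the anesthetic's pocket, so changing the labeled residue itself can miss.
7. Test pocket-lining mutants in cells for normal function and anesthetic response before commissioning animals. If sensitivity persists, return to the second rank, since another pocket may contribute.
8. Verify that any established site survived the ranking, and record unprotected sites as unresolved. Evidence on missed sites is limited and their frequency is unknown, so this check matters for each receptor.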